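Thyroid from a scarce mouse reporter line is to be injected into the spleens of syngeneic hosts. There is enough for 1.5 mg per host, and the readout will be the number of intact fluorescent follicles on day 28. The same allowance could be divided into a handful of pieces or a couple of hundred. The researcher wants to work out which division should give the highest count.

Begin with what the scissors leave behind. Each cut ruptures follicles and capillaries in a layer of thickness t. Along one axis of a fragment of width d, the proportion spared is 1 − 2t/d. Multiplying across three axes gives:

Spared fraction ≈ (1 − 2t/d)³.

If t is 0.05 mm, about an eighth is spared at 0.2 mm, half at 0.5 mm, and nearly two thirds at 0.7 mm. Total mass is fixed, so having more fragments cannot compensate.

Oxygen diffusion favors small pieces, but splenic grafts wait only about two days for circulation. In practice, expect 0.2 mm pieces to be lost and 0.5–0.7 mm pieces to remain.

Bleeding sets the upper bound near 0.7 mm. Make four to eight pieces that size, suspend them in 75–100 µL of 0.75% hyaluronic acid, and inject through 20G. They will compress into its 0.6 mm lumen.

This mechanism is unproven, and experience varies between laboratories. Before spending the rare tissue, check day-28 follicle survival using ordinary syngeneic donors.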